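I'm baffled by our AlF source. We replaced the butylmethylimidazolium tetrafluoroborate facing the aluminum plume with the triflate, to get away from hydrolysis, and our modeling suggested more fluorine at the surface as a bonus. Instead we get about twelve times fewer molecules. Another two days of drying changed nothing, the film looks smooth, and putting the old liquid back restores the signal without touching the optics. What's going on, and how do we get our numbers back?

Most likely triflate is simply a poorer fluorine donor. With ablated aluminum, changing the anion can change the AlF yield more than tenfold, so your drop is about what to expect from this swap. Your model counts exposed fluorine, but not how readily AlF forms and escapes. Triflate coordinates more strongly and may capture aluminum through its sulfonate oxygens, or the AlF may be lost in a further reaction. The mechanism is uncertain, but the recovery with the old liquid clears your apparatus, and more drying won't help.

A less likely possibility is a surface-active contaminant such as silicone grease, since a thin layer can hide the fluorine while looking perfectly smooth. Try triflate from another supplier, verified by proton and fluorine NMR, in a clean holder, or check by grazing-emission XPS. If the yield stays low, or XPS shows a clean, fluorine-rich surface, blame the chemistry. A quick scan to higher fluence is worthwhile, but I wouldn't expect it to recover a factor of twelve.

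To get your numbers back, return to the tetrafluoroborate. Hydrolysis is slow when it is dry and cool, so dry it under vacuum overnight at about 50 °C, store small portions in plastic under argon, vent with dry nitrogen and refill regularly.

If hydrolysis is unacceptable, try ethylmethylimidazolium bistriflimide, which is water-stable and has little alkyl chain to cover the surface. It should roughly match your old yield, even though it carries its fluorine in CF₃ groups as triflate does. A perfluoropolyether vacuum oil is a less predictable option. Compare either directly against the old liquid before committing. Skip hexafluorophosphate, which can also release HF.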